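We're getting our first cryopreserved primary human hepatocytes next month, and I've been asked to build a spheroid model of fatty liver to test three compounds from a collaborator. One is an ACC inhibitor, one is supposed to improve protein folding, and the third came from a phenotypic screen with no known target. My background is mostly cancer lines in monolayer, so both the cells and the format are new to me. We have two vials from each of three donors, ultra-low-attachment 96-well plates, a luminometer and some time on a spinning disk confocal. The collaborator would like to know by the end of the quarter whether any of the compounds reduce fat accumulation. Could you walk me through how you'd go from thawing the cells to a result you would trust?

I'd pilot with one vial per donor and reserve the others for testing, allowing three weeks per round. Confirm now that the lots are spheroid qualified.

1. Thaw for about two minutes at 37°C, tip into warm thawing medium and spin at 100 g for 10 minutes. Resuspend gently, aiming for over 80% viability.
2. Seed 1,500 cells in 100 µL per round-bottom well, in William's E with glutamine, ITS, 100 nM dexamethasone and 10% serum. Spin briefly and fill the perimeter with PBS.
3. Once spheroids compact, around days 5 to 7, go serum free with roughly 5.5 mM glucose and 0.1 to 1 nM insulin, since standard insulin levels cause steatosis. Change half the medium every two days.
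4. Pilot 150 to 500 µM BSA-bound oleate/palmitate (2:1) for seven days, choosing the lowest nontoxic dose that doubles triglyceride.
5. Add compounds during loading, at five concentrations with six spheroids per readout. Include BSA, vehicle and combined DGAT1/DGAT2 inhibitor controls. Add a high-sugar, high-insulin arm, because supplied fat can mask ACC inhibition. Heavy palmitate may also hide the folding compound's effect, though this is uncertain in spheroids, so test it at a lower palmitate level too, with a matched fat-only control.
6. Run Triglyceride-Glo and CellTiter-Glo 3D on separate spheroids, confirming by confocal BODIPY imaging.

Trust a dose-dependent reduction in at least two donors with ATP and albumin secretion preserved, counting donors as your replicates. If spheroids won't form, fall back on collagen sandwich cultures.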